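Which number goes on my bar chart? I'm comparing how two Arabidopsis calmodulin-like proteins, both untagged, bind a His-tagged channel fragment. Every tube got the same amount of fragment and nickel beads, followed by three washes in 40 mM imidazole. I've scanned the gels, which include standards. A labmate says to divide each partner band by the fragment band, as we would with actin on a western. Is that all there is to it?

First run the fragment alone. Binding can help a tagged protein survive imidazole washes, so the better partner may raise both bands, and dividing would erase part of its advantage. Treat the fragment like actin only if independent repeats show the same recovery with and without either partner.

Otherwise, chart pmol of partner recovered with fragment minus pmol recovered on beads lacking fragment. Compare equal partner doses, keeping fragment input, beads, washing and loading unchanged. Give fragment recovery its own panel, including the fragment-only tube.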